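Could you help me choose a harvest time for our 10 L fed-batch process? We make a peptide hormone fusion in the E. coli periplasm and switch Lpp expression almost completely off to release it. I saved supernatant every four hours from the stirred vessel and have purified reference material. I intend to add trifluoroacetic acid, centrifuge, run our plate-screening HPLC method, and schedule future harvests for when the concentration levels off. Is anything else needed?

The usual acid cleanup and HPLC can miss nearly all the peptide in such cultures, probably because outer membrane vesicles enclose it, so your plateau could be meaningless. Successful plate screens and spikes of free standard cannot reveal this loss. Instead, heat each whole supernatant in SDS buffer and run dilutions on Tricine gels with your reference series. Stain with Coomassie, keep to the linear range, and divide intact-band micrograms by original supernatant microliters to get g/L. Choose the harvest from that curve. Switch to HPLC only after it reproduces the gel values across your fed-batch time course.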